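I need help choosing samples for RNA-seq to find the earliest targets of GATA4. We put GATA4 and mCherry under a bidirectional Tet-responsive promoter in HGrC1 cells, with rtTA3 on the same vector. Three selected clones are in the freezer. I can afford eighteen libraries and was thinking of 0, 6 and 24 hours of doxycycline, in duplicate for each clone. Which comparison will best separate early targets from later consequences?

Hold off on the libraries, because your zero-hour cells have probably been making extra GATA4 since delivery. HGrC1 retains the Tet-Off activator tTA from its immortalization. It drives your promoter without doxycycline, and rtTA3 takes over when the drug arrives. Your comparisons could therefore miss real targets and mostly capture drug effects.

The flat response is inferred from the mechanism, so first run transgene-specific RT-qPCR at 0, 24 and 48 hours, with and without doxycycline. Calculate ΔCt as transgene Ct minus reference Ct, and induction as 2^(untreated ΔCt − treated ΔCt). A ratio near one with abundant transcript and red untreated cells indicates that expression was already on.

Finding early targets requires a real starting point. Rebuild with a cumate switch, transfect transiently, or move to a tTA-free host. Confirm a low baseline, then sequence the early time points with matched controls.

Your frozen clones can still reveal the effects of sustained GATA4 when compared with identically selected mCherry-only clones, but that comparison cannot tell you which genes responded first.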